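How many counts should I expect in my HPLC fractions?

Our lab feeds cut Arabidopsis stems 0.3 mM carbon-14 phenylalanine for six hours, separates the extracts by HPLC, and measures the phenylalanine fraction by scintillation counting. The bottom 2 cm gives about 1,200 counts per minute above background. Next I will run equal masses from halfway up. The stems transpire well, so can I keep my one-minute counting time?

Best answer: Plan for only 40–60 net counts per minute, which is your basal signal divided by 20–30. Whatever the isotope, the lignifying base seems to trap phenylalanine while water continues upward. Subtracting normal consumption from absorbed radioactivity would also overpredict your fraction, partly because feeding appears to boost consumption.

Start with 30–60 minutes per vial, and count a blank equally long. The size of the drop is not widely established, so check phenylalanine fractions from successive 2 cm pieces, then lengthen counts or pool tissue as needed.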